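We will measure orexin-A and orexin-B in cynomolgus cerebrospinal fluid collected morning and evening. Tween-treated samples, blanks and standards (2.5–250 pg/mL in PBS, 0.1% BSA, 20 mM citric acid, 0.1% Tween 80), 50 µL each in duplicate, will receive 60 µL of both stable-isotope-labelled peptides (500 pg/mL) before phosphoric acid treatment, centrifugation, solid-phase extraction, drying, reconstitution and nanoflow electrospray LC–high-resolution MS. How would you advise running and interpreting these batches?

Let's follow one orexin molecule out of the animal. It first meets tubing and plastic, where it could stick before any labelled partner arrives to track the loss. Tween limits that, so with prompt addition, low-binding tubes and identical morning and evening handling, we expect little differential loss.

Next it meets its labelled twin, and they experience acid, extraction, drying and electrospray together. Could real CSF treat it differently from our buffer? Yes, but even if both signals halve, their ratio holds. Bias requires the matrix to distinguish the twins, which is unlikely once they are mixed and acidified in this low-protein fluid. Suppression mainly costs us sensitivity.

Its twin does outnumber it, with 30 pg against 0.125 pg at our lowest standard. Unlabelled impurity of 0.1% would add roughly 0.6 pg/mL, which matters only near that limit and would show in an internal-standard-only blank.

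So we run as planned, keeping samples cold and each animal's morning and evening pair in one batch, with bracketing standards, carryover blanks and spiked and unspiked pooled CSF controls. We read each peptide's area ratio against the buffer curve, report values below the quantification limit as such, and interpret paired differences as real changes in CSF concentration.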